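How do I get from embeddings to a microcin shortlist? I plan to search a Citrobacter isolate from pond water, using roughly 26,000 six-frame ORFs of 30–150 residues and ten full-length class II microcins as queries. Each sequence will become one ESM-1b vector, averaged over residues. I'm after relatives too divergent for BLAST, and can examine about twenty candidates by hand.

**Best answer:** You still have to define "nearest", and that matters when so few candidates are drawn from so many. Different definitions keep different information, and dropping a useful part can let background entries crowd out a real match.

The habitual choice, cosine, keeps direction and drops length. Possibly for that reason, it can miss a true microcin with every query in a genome-sized search. You could examine twenty irrelevant ORFs and give up on a strain that has one.

Leave your vectors unscaled. For each query q and ORF x, calculate the Manhattan distance, Σ|qᵢ − xᵢ|, and sort ascending. Euclidean distance works nearly as well, unless you normalize to unit length first.

Not every lab sees this advantage, so try your pipeline on a whole genome with a known microcin. The other queries should retrieve it within the top five. Once that passes, plot the 50 smallest distances per query for your isolate. Spend your twenty inspections first on ORFs that rank first or second for several queries and stand apart from the rest.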